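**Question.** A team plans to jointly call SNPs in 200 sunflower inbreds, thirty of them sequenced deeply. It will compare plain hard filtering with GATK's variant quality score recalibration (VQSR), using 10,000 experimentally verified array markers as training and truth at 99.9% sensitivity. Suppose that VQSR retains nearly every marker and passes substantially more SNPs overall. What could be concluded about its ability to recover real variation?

**Model answer.** The procedure is tuned to recover a set of known positives, regardless of how well those positives were measured. High recovery is then guaranteed. If some have weak evidence, it is achieved by relaxing the standard for every other candidate as well.

Retaining the sunflower markers thus only restates the tranche setting. The additional SNPs could be real, but markers with poor read annotations would lower the cutoff and probably train the model to accept artifacts. The team might mistake permissiveness for better discovery. Support for this explanation is indirect and from tomato, so it needs testing here.

Array verification does not establish call quality, and the markers should first be hard-filtered on this cohort's annotations. Eliminate those with QD < 2, FS > 60, MQ < 40 or SOR > 3, and repeat VQSR on the raw calls with the rest as both training and truth. Set aside SNPs common to all three methods, since they mask differences. Compare each remainder with a hard-filtered benchmark from the thirty deep samples. Blurred principal component clusters and faster linkage disequilibrium decay would suggest false positives. If the full-list run shows these signs and the cleaned run approaches the benchmark, report the cleaned run.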